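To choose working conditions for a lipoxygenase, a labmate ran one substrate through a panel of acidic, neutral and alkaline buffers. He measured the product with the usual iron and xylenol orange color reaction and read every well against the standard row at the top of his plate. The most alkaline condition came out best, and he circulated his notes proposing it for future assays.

These readings arise when hydroperoxide oxidizes iron, which then forms a colored complex with the dye. How much color develops also depends on the sample's buffer and pH, even in excess acid. Higher pH within a buffer can roughly double the response, so his winner may simply be easier to detect.

That size is not well established, and he should measure it by repeating the plate with standards and blanks in every reaction buffer at every pH. Dividing each absorbance, minus its no-enzyme control, by the corresponding linear slope will give concentrations he can fairly compare.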